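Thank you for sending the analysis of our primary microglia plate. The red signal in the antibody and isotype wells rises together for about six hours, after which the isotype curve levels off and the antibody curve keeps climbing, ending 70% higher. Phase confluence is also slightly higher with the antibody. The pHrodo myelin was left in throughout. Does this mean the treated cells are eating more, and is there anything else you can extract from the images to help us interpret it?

Possibly, but the gap could also mean that the isotype cells are eating less. A control IgM can sometimes suppress myelin uptake over long incubations, so compare both curves with vehicle wells given myelin alone, repeating the plate if you have none. Antibody above vehicle supports stimulation, and the isotype then tests specificity. If the isotype falls below vehicle, try a second nonbinding control.

pHrodo also reflects uptake, acidification and digestion together, so the plateau could mean that eating and clearance have balanced, while treated cells either eat more or clear more slowly. Slightly higher confluence is unlikely to explain 70% and may just reflect spreading.

From the existing images, I would extract:

1. Cell counts, to express red signal per cell and distinguish spreading from better survival.
2. The percentage of red cells and intensity per positive cell, to separate more cells eating from larger loads.
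3. Morphology around six hours, since rounding or detachment would suggest failing controls.

Next time, feed untreated cells for two hours, wash, then add antibody, isotype or vehicle and follow the decay. Similar decay points to a difference in uptake. Include cytochalasin D wells during feeding to establish background.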